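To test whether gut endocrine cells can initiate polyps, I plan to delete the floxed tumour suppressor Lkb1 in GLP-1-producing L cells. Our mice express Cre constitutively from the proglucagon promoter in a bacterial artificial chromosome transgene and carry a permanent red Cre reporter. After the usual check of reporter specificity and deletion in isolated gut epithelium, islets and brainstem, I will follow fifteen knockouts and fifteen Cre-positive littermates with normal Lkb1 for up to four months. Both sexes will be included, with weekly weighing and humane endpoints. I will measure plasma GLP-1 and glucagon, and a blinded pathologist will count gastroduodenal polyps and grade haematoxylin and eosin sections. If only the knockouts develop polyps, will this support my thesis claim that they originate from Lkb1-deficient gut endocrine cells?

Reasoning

Polyps confined to the knockouts would implicate Lkb1 loss, but in which cells? Could Cre itself or biased scoring produce the difference? The controls also carry Cre and the pathologist is blinded, so I can dismiss both. Could epithelial turnover remove the mutant cells too quickly? Most L cells are replaced within weeks, but their successors also express Cre. That might limit polyp formation without undermining a positive result.

What about hormones? Proglucagon also yields GLP-2, which promotes intestinal growth, so mutant L cells could stimulate normal neighbours. However, I would expect a circulating signal to cause diffuse thickening more readily than focal polyps, and plasma GLP-1 offers a rough check on oversecretion.

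Is deletion really confined to endocrine cells, then? Constitutive Cre operates from embryonic life onward, and excision is permanent. A precursor that briefly activates the transgene passes the deletion to every descendant, whatever they become. If a few become gut fibroblasts or smooth muscle, they could persist and multiply for months. That matters because Lkb1 loss in gut mesenchyme is sufficient to produce hamartomatous polyps, with genetically normal epithelium overgrowing the mutant stroma.

Would the planned checks catch this? Isolating epithelium discards the stroma, and islets and brainstem say nothing about it. Haematoxylin and eosin staining shows architecture but cannot reveal genotype. Every check could therefore pass, with polyps only in knockouts, even if L cells played no part.

I am confident that this result alone would not establish endocrine origin, and I consider a stromal source a serious risk. I would run the cohort with two additions. First, localise the red reporter in early polyps and intact gut wall from both genotypes, alongside epithelial, endocrine and mesenchymal markers. Second, test Lkb1 deletion separately in polyp stroma and epithelium. If the stroma is red and deleted, the thesis should claim only that Lkb1 loss in the proglucagon-Cre lineage causes polyps.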